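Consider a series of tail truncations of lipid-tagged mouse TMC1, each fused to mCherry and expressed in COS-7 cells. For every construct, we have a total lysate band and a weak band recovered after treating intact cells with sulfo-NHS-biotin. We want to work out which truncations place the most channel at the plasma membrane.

The recovered signal is B = S × e, where S is surface abundance and e is labeling efficiency. Comparing S requires an appreciable, constant e. For mouse TMC1, e is small, probably because its lysines are inaccessible, and input normalization cannot remove it.

Position is independent of e. Therefore, take confocal images with a plasma membrane marker and calculate, per cell:

M = (marker intensity where both channels exceed threshold) / (all above-threshold marker intensity).

Compare transfection means against surface-targeted and ER-retained controls. Because overlap only approximates delivery, accept only large differences and confirm them by plasma membrane fractionation.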